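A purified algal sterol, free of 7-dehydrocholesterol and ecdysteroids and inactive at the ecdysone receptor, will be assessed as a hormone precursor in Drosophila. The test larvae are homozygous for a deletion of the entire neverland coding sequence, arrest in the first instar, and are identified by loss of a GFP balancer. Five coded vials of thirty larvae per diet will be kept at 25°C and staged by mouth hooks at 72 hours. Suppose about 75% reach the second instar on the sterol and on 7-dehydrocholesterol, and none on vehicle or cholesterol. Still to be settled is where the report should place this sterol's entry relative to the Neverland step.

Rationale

Neverland converts cholesterol to 7-dehydrocholesterol, so placing a precursor by dietary rescue depends on that activity really being absent. With a weak allele, an abundant upstream substrate could push enough material through residual enzyme to permit a moult. Here the entire coding sequence is deleted. Any maternal enzyme would be equally available to larvae fed cholesterol, and none of those advance, making carryover an implausible source of rescue at this level.

The preparation could also mislead by supplying the missing product or by acting as a hormone itself. It is free of both 7-dehydrocholesterol and ecdysteroids, however, and does not activate the receptor, so its activity most reasonably requires metabolism. A purely nutritional benefit is similarly unconvincing, because cholesterol meets membrane needs yet leaves the arrest intact.

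Misidentified heterozygotes would moult regardless of diet and should appear in the vehicle and cholesterol vials too. Their absence among 150 larvae on each of those diets, with coded scoring, leaves no room for genotyping errors to produce 75% rescue. Mouth hooks distinguish a true moult from simple growth, and 72 hours at 25°C is well beyond the normal first moult.

The remaining consideration is that an algal sterol need not travel the exact route of cholesterol. It may already carry the 7,8 double bond, and any extra side-chain carbon may persist, since Drosophila does not dealkylate sterols and can use alkylated ecdysteroids such as makisterone A. This affects which hormone is made, but does not alter the finding that Neverland is dispensable for its use. Equal rescue at one endpoint likewise does not establish conversion into 7-dehydrocholesterol or identify the first enzyme to act.

The report should place the sterol's entry downstream of the Neverland step, in the functional sense that it bypasses that reaction, without naming a particular intermediate. That placement can be made with high confidence for the first larval moult, and the planned comparisons support it without further experiments.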